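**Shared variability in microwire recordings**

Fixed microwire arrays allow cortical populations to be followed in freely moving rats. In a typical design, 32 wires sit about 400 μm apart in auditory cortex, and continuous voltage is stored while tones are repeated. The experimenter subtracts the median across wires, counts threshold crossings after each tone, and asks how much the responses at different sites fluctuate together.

Widely spaced wires seldom record the same neuron, but they can share background voltage that the median leaves behind. This background produces simultaneous crossings, which raise count correlations without visibly spoiling the waveforms. Suspect it when many pairs coincide within ±0.5 ms more often than chance, about 1% at 10 spikes/s.

The correction must precede detection. Take the voltages from working wires, high-passed at 300 Hz and median-subtracted, as X. Decompose their covariance as EΛEᵀ and form the whitening matrix W = E(Λ + εI)^(−1/2)Eᵀ, where a small ε stabilizes near-zero eigenvalues. Locate events exceeding 3σ in WX, then recalculate the covariance from X without them, so that it represents background alone. Rebuild W and apply it to the entire recording. Detect negative crossings, initially at 6σ of the whitened background.

Support for this procedure is qualitative and comes from macaque arrays, so verify that excess coincidences disappear while most wires keep their rates and waveforms. Whitening can also distort real submillisecond synchrony.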